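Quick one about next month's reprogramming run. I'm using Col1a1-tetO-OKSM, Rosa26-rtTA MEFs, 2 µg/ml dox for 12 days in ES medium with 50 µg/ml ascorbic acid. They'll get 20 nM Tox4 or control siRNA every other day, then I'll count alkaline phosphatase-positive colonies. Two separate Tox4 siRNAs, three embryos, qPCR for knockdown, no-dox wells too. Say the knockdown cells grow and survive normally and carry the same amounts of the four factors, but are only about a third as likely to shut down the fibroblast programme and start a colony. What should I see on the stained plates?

I'm picturing one of these fibroblasts over the twelve days. Dox switches on its four factors, it begins dividing quickly, and every other day it receives more siRNA. Could Tox4 loss simply weaken the inducible system? That would reduce colonies without saying anything about cell identity, but you've specified equal amounts of all four factors, which closes that route. Normal growth and survival likewise rule out losing colonies through toxicity, and both arms experience the same transfections.

Next I wonder whether the cell escapes. Division dilutes siRNA, and a compact colony is harder to transfect than a flat fibroblast. But shutting down the fibroblast programme is an early step, when the cells are accessible and being dosed repeatedly. Ascorbate helps cells through reprogramming, yet to erase a threefold difference it would have to let most of the stalled cells catch up, or make the control wells so crowded that colonies merge. Your one-third probability already describes colony initiation under these conditions, so catching up isn't a separate correction. Merging would be visible, and shouldn't matter at a countable seeding density.

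Finally, what state is the cell in when stained? It has been on dox throughout, and alkaline phosphatase appears before stable pluripotency, so some positive colonies will still depend on the transgenes. That limits calling them established iPS cells, but it suits your question about starting a colony. Scattered positive single cells wouldn't count as colonies anyway.

I'd expect about a third as many alkaline phosphatase-positive colonies with either Tox4 siRNA as with the control, compared within each embryo. If a control well has 150, the knockdown should have roughly 50, with more fibroblast-like lawn between them. The colonies that do form may look normal in size and staining, and the no-dox wells should have essentially none.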